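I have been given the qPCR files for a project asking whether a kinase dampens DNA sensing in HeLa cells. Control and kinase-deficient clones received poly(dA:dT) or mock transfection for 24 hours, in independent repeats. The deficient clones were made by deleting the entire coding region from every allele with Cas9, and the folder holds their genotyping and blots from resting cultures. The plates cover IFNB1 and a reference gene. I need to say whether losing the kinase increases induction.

Is validation in resting cells enough? With an shRNA it would not be, because the gene is intact and stimulation can bring its transcript back, even when controls show no change. I would then need target levels at harvest before trusting a null. These clones have no coding sequence left, however, so nothing can restore the kinase. The existing validation holds.

I will calculate ΔCq as IFNB1 minus reference, test the genotype-by-treatment interaction while accounting for clone and repeat, and report the difference in induction with its confidence interval.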